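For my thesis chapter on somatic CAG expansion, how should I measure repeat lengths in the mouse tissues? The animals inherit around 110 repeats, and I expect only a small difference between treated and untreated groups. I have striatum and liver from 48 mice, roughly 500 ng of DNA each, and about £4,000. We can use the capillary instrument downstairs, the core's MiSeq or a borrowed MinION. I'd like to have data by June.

I'd use fluorescent PCR and the capillary instrument. It's the standard method, resolves single repeats at this length and is cheap enough to replicate. MiSeq reads of 300 bases won't span your 330 base repeat. MinION is useful for very large expansions or interruptions, but its sizing noise makes subtle shifts harder to measure.

Use published flanking primers for your model, one labelled with 6-FAM, and a polymerase and enhancer suited to GC-rich templates. Stick to one enzyme and lot, since even similar high fidelity polymerases can stutter differently, which could blur a small treatment effect. Start with 20–50 ng of DNA and about 30 cycles, then keep both fixed, since PCR favours shorter alleles. Run with a long size standard such as GeneScan 1200 LIZ, checking that the facility supports it. Keep the main peak on scale, because saturation inflates apparent expansion.

Run three independent PCRs per sample, balancing treatment groups across plates and including one shared reference DNA on each. That's 288 reactions, or roughly £1,500–2,500 with controls and reruns, depending on local charges.

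Export peak heights and, blind to treatment, calculate an expansion index, which weights each expanded peak's share of the signal by its distance in repeats from the inherited allele. Fix the threshold beforehand, around 5% of the tallest peak if noise allows, since the conventional 20% can discard the tail you care about. Get ear or tail DNA if you can, ideally from weaning, because the main peak in striatum and liver can itself shift. Liver often develops a separate expanded population, so report its position and share too.

Average the replicates so that the mouse is your unit, and analyse each tissue with inherited length as a covariate, plus age if it varies. With 24 per group, you have about 80% power for a difference of 0.8 standard deviations, so choose one primary outcome and report confidence intervals.

Allow two weeks to pilot six mice and about six more for the full set and analysis. If the pilot traces run beyond your sizing range, borrow the MinION for a subset.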